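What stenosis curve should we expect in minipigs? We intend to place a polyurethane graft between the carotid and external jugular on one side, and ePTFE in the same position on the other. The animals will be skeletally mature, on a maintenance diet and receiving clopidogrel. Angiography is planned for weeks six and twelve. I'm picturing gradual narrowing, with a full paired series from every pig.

Best answer: People often worry that pigs will outgrow their grafts, but yours will already be fully grown.

Notice instead that you expect progressive obstruction in two vessels serving a common drainage bed. Such a bed may cope well while one good exit remains, and then become congested as the last one tightens.

Your drainage bed is the head. Goats with bilateral carotid-to-jugular grafts can develop narrowing of both veins, with engineered material or ePTFE, and be lost to brain edema at around four weeks. If that happened in your pigs, the fastest stenoses would vanish before the first angiogram and your curve would look too gentle. It is only a possibility, since the goat findings aren't consistent between labs and pigs may compensate through other veins.

Prefer one graft per animal, with the opposite side preserved, unless you can confirm that compensation. To test it, set neurological humane endpoints and take a small bilateral cohort beyond four weeks, imaging both outflows weekly and examining the brain after any early death. If both veins narrow, seek veterinary review promptly, even if the pig is eating and both grafts are open.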